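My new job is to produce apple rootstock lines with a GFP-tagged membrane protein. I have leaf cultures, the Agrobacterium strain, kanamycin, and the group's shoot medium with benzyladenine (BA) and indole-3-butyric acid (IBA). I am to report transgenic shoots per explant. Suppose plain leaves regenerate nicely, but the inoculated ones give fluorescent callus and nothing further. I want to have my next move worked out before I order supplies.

My instinct would be to adjust the infection or add IBA. But fluorescent callus would tell me that transformed cells are there and surviving, and shoots from plain leaves wouldn't show that the medium can get shoots out of those cells.

The grapevine Podarok Magaracha is the case to remember. Its untransformed leaves mostly regenerate on BA and IBA, while inoculated leaves on kanamycin give marked callus and no transgenic plants. More IBA is no use there. Putting about 0.4 mg/L indole-3-acetic acid (IAA) in its place brings occasional transgenic shoots. I can't assume that carries over to apple, so I need a direct comparison.

First, I'll inoculate a single batch and split it, so that both halves share the same infection. Half goes on our medium, and half on that medium with 0.4 mg/L IAA instead of IBA. The BA, selection and lighting stay the same.

Second, I'll start with several hundred explants on each and adjust from there. If both sides give few or no shoots, I must call the result inconclusive.

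Third, I'll score independent GFP-positive shoots per explant. Callus doesn't count, however bright it is.

Fourth, if I move on to doses, I'll still use inoculated explants under selection. The useful auxin range looks narrow in the grape, so I'll take 0.1 to 0.5 mg/L in steps of 0.1, crossed with BA from 1.5 to 3.0 mg/L in steps of 0.5.

Fifth, I'll elongate any shoots in the dark while they are still on the explant, and then root them. Even on IAA, that grape gives fluorescent shoots on a few percent of explants at most, and the majority don't elongate. I'll promise little and keep separate columns for shoots and confirmed plants.

If our own medium delivers transgenic shoots, I'll stay with it. If it stops at callus, the auxin comparison comes first, so IAA goes on today's order.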